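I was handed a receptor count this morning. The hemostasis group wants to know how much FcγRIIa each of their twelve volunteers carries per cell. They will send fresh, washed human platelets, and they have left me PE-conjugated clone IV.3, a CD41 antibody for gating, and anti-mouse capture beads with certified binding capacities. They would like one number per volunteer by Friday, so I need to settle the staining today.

First I must titrate IV.3 to a plateau on both the platelets and the beads, because a concentration that saturates the beads could still undercount the cells.

Could that much antibody bind anything else? At saturation, IV.3 can also bind FcγRIIb, inflating counts on cells such as basophils. With those, I would put unlabeled aglycosylated 2B6 into every measurement tube before staining. But these are platelets, which lack FcγRIIb, so 2B6 has nothing to cover and the usual stain is right. Labs disagree about the extent of that cross-reaction, and I would check it on B cells before moving to leukocytes.

I will keep the platelets cold in azide buffer, add an Fc block that I have confirmed leaves the signal intact, stain for about 20 minutes, and wash cold. Beads get the same IV.3 concentration in each run. Then I will fit log capacity against log fluorescence, convert the CD41-gated signals, and subtract the converted fluorescence-minus-one background. I will report antibody-binding sites per platelet, since bivalent binding can undercount receptors up to twofold.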